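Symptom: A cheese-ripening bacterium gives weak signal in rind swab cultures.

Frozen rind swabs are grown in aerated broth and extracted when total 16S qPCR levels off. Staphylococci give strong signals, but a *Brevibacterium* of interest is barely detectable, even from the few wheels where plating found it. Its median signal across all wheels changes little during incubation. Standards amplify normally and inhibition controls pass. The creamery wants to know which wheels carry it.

Likely cause: The culture may be harvested before the target has peaked. Total 16S is dominated by abundant organisms, so a scarce species can multiply severalfold without visibly moving it. The overall median is also a poor guide, because it mostly reflects wheels that lack the target.

Remedy: Time the harvest from the target's own curve in known-positive swabs.

1. Collect swabs from several wheels that were positive by plating and several that were negative. Store them as you would routine samples.
2. Incubate each separately in the current broth. Test it even if it lacks something recommended for the pure isolate, since those requirements do not always predict growth in a mixture.
3. Pellet 1 mL at the start and at regular intervals extending well beyond the total plateau. Rind bacteria can be slow, so allow enough broth for several days of sampling.
4. Run 16S qPCR and a specific assay for every species you need. Equal DNA input measures each target's share of the DNA. For copies per milliliter, multiply copies per reaction by total DNA recovered, then divide by DNA per reaction and by the volume pelleted.
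5. Draw separate curves for positive and negative wheels, species by species. Extend the series if the positives are still climbing.
6. Adopt the time at which the required targets are jointly highest in the positives. No particular hour can be assumed for this community.
7. Confirm that positives separate from negatives, which may give some signal. Set a cutoff for each species and test it on other wheels.

If the problem persists: A target that never rises in known positives may not suit this broth, so try another medium or direct testing. Even when the fix works, report detection only, because incubation changes the proportions that were present on the rind.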